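Dear student,

Swap one aspartate for asparagine in the yeast lipid pump Drs2p, and you might expect the same protein complex, merely switched off. Instead you get very little of either of its two subunits, possibly because they associate less well. The control no longer matches the sample. However small a mutation is, whatever else depends on the altered part may suffer with it. Consider your plan with that in mind.

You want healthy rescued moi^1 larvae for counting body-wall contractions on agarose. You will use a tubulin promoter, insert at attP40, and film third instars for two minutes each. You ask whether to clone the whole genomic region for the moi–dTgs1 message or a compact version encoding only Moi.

Your point mutation corresponds to the aspartate swap, and dTgs1 to the subunit nobody meant to lose. The compact construct would leave you with a subnormal control, against which impaired larvae might pass as healthy. The match has a limit, though. The pump's subunits work together, whereas your proteins have separate jobs and share an RNA, so you can't count on fresh Moi to bring its partner back.

Nor does it. The moi^1 allele reduces dTgs1 by about half, for reasons unknown, and larvae rescued with Moi alone keep that deficit and contract less frequently. Clone the whole region, with both coding sequences intact. Verify dTgs1 recovery on replicated, loading-normalized blots, then compare contraction rates with wild type of the same background.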